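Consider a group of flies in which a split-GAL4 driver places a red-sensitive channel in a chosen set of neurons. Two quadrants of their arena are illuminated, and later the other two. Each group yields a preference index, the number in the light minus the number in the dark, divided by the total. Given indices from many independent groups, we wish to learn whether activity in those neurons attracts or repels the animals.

The natural first move is to test the mean index against zero. To see what that measures, write the expected index as

E[PI₁] = b + a,

where b is the preference without target activation and a is the change activation causes. Positional preference has dropped out because it reverses sign when the quadrants swap. Light preference follows the light, so b remains.

The test therefore asks whether a + b = 0. Its bias is all of b, however many groups are run. When a = −b, a real effect scores exactly zero.

Isolating a requires flies with E[PI₀] = b. These carry both empty hemidrivers and the same effector, and are reared, fed retinal and tested alongside the others. Such flies can have positive b even where empty conventional GAL4 flies do not, so the latter cannot stand in. Support for this offset is limited, and b must be measured locally.

Subtraction gives the estimate of a as mean PI₁ − mean PI₀. Independent variances add, so its standard error is √(s₁²/n₁ + s₀²/n₀), for standard deviations s and group counts n. A reliably negative estimate indicates relative avoidance, whatever the raw score's sign.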